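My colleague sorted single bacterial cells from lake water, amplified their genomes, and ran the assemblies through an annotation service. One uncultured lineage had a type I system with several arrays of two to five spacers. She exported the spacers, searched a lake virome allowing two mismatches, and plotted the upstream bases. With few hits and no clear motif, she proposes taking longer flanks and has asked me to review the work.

The unexamined step is the export. An array finder working from so few repeats can call them too short and assign the leftover bases to every spacer. Eight such bases would add about six mismatches to a genuine target, well beyond her limit. If they sit at the 5′ end, the PAM falls within the presumed target, so longer flanks will still miss it.

She should compare the spacers with each other before searching again. After grouping arrays by repeat family and orienting them with a characterized relative, she should left-align the unique spacers, then right-align them, tallying the dominant base in each column. Several almost constant columns at an edge mark a block to restore to the neighboring repeat. One column is insufficient. The restored internal repeats should match each other.

She can then rerun the search, scoring entire spacers and plotting both flanks. Mismatches piling up at one end would suggest that a boundary is still wrong.

How often this error occurs is unknown, but the comparison takes minutes. Any resulting motif still needs experimental confirmation.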